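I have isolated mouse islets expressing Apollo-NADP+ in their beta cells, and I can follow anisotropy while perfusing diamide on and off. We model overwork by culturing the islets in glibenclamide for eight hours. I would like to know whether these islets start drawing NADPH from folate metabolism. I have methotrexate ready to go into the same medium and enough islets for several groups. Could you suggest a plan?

Give the islets all eight hours of glibenclamide, but hold back methotrexate until hour seven. Stress appears to enlarge the NADP+ pool and recruit folate cycling to reduce it. A late block leaves the extra NADP+ oxidised. Long methotrexate exposure may also inhibit NAD kinase, so the extra NADP+ never forms and the islets look unaffected.

Compare vehicle, final-hour methotrexate and eight-hour methotrexate, each with and without stress. Add stressed islets given UK5099 for the last hour to show that you can detect slower recovery.

Record five minutes each of baseline and diamide, then ten of washout. Subtract anisotropy at five minutes from that at twenty, and separately time each islet to half of its own recovery. Folate dependence should appear as a more negative shift than with vehicle, probably with a similar half-time.

This schedule comes from zebrafish, so pilot the timing and doses in islets, starting from 50 µM methotrexate. The kinase explanation is inferred, and you would need to measure NADP pools before claiming it.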